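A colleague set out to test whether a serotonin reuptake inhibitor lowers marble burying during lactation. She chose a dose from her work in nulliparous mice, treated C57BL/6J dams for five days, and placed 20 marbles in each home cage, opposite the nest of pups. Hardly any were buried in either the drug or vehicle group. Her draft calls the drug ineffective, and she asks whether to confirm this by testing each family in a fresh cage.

The conclusion does not follow, because the controls left nothing to reduce. Dams with pups bury roughly one marble, and moving the whole family to a fresh cage will preserve that floor.

She should repeat the experiment with the litters removed. On a fixed postpartum day, with litter sizes equalized, each dam goes alone onto 5 cm of sawdust while her pups stay warm in another room. After 30 minutes she gets 20 marbles for 20 minutes, and those at least two-thirds covered are counted. Separation time must be constant.

These expectations rest on limited evidence, so she should first pilot untreated dams with and without pups. The gap approximates the largest reduction she can expect. She then needs about 16 × (SD / expected difference)² dams per group.

The dose also needs support from lactating animals. Repeated low-dose citalopram can return separated dams to near the floor without changing nulliparous mice. Finally, she should check activity and rotarod performance against vehicle dams, and call the outcome burying during pup separation.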